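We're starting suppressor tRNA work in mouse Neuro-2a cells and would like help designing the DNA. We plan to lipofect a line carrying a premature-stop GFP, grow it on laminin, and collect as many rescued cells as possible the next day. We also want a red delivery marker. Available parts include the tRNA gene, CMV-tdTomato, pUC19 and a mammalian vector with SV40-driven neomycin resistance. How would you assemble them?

The main decision is which active genes end up on the same molecule. It's tempting to pack together units read by different polymerases, but they can still interfere, and good expression of one says little about the other.

Your tRNA uses Pol III, whereas both tdTomato and the neomycin cassette use Pol II. In human cells, a strong Pol II neighbour can make tRNA-dependent readthrough several times rarer, leaving under 2% of cells positive at 20 hours in tandem or convergent orientation. The marker and the remaining positives can look normal. The evidence is narrow, so for mouse cells this is a risk to check, but an all-in-one design might cost you most of your rescued cells with no obvious sign of trouble.

I would clone the tRNA alone into pUC19, avoiding the neomycin vector, and co-transfect tdTomato on a second plasmid. Pilot that mixture against the tRNA plasmid alone, adding a combined version if you hope to use one later. Keep copy numbers equal with promoterless filler making up the mass, and include a marker-only well. Compare the green percentage of all live cells at 12 hours and at harvest. If the interference carries over to Neuro-2a, the combined version should fall behind. Should you need a single plasmid anyway, test a weaker marker promoter, and grow about ten times as many cells until you have its measured yield.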